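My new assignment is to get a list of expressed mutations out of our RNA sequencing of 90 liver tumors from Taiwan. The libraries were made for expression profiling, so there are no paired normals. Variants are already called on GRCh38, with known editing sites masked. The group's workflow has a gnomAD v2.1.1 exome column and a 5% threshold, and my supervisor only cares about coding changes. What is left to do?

Starting from RNA does not change my dependence on that column. Even very common coding alleles can be absent from an old release, so an empty cell cannot tell me something is rare. I'll reannotate normalized calls with current East Asian exome and genome frequencies plus a Taiwanese panel, preserve missing values, and drop whatever exceeds 5% anywhere. With exome calls, the release upgrade alone can remove about a quarter more. That estimate is thinly supported and may not transfer to RNA, so I'll count removals under both releases on these same calls.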